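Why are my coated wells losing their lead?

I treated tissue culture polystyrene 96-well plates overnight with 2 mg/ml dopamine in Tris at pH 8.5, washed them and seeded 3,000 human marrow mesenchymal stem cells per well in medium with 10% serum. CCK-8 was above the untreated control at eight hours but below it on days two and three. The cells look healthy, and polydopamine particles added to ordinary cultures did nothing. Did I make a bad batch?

Most people would recoat with more dopamine, reasoning that stickier wells must grow more cells. That is unlikely to help. Your plastic already supports growth, and polydopamine alone can increase attachment while slowing division. The signal then leads for about 12 hours and trails over 24–72 hours, because fewer cells accumulate, each with normal activity. The effect requires contact with the coating, so your particle result fits.

Other labs report mixed results, and the detailed proliferation evidence comes from your cell type in one laboratory. Test it as follows, giving priority to steps 3 to 5.

1. Set up uncoated and polydopamine-only wells. If you try grafted collagen, which can raise the signal, keep it as its own group. Serum will not do the same job.
2. Include lower dopamine concentrations and shorter coating times, which may show no effect.
3. Keep seeding at no more than about 4,000 cells per well, and fewer for longer runs. Read at 8, 24, 48 and 72 hours, and divide each blank-corrected value by its time-matched control. This gives your crossover and the size of the gap.
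4. Estimate cell numbers from DNA in parallel wells. Calculate blank-corrected signal divided by cell number. If it matches the control, the missing signal is missing cells.
5. Measure EdU incorporation, Ki67 or the S plus G2/M fraction. Over the exponential phase, calculate doubling time as elapsed time × ln 2 / ln(final count/initial count). Expect continued but slower multiplication.
6. Test grip separately by spinning inverted plates at 900 g for 10–15 minutes and calculating the fraction of cells retained.
7. Incubate fresh reagent and its colored product in cell-free coated wells to detect interference. Keep your free-particle control, and repeat the comparison with an ATP assay.

If these agree, report stronger adhesion with slower proliferation. A lower CCK-8 value by itself shows neither a bad batch nor cytotoxicity.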